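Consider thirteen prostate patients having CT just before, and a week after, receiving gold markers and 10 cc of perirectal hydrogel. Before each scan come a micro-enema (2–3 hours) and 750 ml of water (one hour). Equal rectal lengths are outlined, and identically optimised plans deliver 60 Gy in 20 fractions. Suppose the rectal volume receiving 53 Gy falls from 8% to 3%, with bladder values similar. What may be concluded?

Let's start with the geometry. Since 53 Gy is about 88% of the prescription, we are measuring the part of the rectum lying in or right beside the target. Ten cc of gel typically moves the anterior wall back by roughly a centimetre, across a steep dose gradient, so we would expect that volume to shrink considerably.

Could different filling produce the same result? We are using a percentage, so a fuller rectum could lower it by enlarging the denominator. But to get from 8% to 3% that way, we would need the outlined volume to grow about 2.7-fold across the group. Filling can also shift the wall, but with the same enema, drinking schedule and outlined length, we should see modest variation in both directions. The similar bladder values also fit comparable preparation and planning.

We might also wonder about swelling from marker insertion. After a week it should be small, and an enlarged prostate would tend to increase rectal exposure. The markers themselves create no meaningful separation, and both plans follow the same optimisation.

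We can therefore reasonably conclude that the spacer reduced the planned rectal volume receiving 53 Gy by five percentage points, a little over 60% in relative terms, without an evident bladder penalty. This is a benefit in planned dose, and establishing how much it reduces bowel symptoms would require clinical follow-up.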